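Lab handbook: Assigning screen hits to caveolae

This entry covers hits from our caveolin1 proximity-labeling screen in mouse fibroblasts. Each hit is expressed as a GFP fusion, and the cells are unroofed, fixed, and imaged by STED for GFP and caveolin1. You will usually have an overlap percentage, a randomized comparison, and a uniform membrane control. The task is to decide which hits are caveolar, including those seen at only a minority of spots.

1. Stain clathrin as a third color in the same sample. Caveolae often adjoin clathrin, so protein on its rim can look caveolar and pass both controls.
2. Score each caveola for signal within 75 nm of its center. Keep individual scores, because true partners and clathrin proteins can both total about 20%.
3. Split caveolae at 100–150 nm from clathrin edges. Vary this cutoff, because it is unvalidated.
4. Accept hits that persist far from clathrin, exceeding chance and a parallel dynamin2 sample, which shows what proximity alone produces. Overlap confined to clathrin's neighbors remains unproven.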